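Read hastily, a dark cell in a foamy virus reporter assay is uninfected. However, the reporter responds to the viral activator Tas, and most infected cells can lack Tas activity, so infections are undercounted.

Bacteria are similarly misfiled as non-hosts when a phage reproduces in them but cannot spread through agar well enough to clear a visible spot. Both methods see only those positives that can do something more.

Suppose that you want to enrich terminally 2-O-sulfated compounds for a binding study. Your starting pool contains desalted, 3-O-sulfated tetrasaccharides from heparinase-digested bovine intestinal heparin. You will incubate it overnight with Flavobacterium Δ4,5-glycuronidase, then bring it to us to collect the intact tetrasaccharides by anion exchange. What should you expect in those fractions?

This sorting also requires its targets to do something, and those that cannot will pass unnoticed. Uncut molecules with a free 2-OH are your dark infected cells or overlooked hosts. They will accompany the wanted compounds, and their binding could be credited to a sulfate they lack.

Expect many such survivors, perhaps most of the free 2-OH species, although evidence is limited. Because resistance does not establish 2-O-sulfation, verify each fraction. Tag a portion and incubate it with Δ4,5 2-O-sulfatase alone at pH 7.0 for 24 hours at room temperature, keeping an untreated control. We will look for a 79.96 Da loss with a retention change. Submit untagged portions as well, and keep fractions that also show a maximum near 232 nm about 2 nm below our free 2-OH reference.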